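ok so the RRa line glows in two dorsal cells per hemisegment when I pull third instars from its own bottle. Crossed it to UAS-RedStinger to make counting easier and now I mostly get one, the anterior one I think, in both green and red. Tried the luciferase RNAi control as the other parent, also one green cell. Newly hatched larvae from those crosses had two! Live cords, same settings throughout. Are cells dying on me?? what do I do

Probably not. Your best explanation is copy number. If the bottle is homozygous, outcrossing halves both Gal4 and GFP. By third instar, two copies of RRa tend to show aCC and RP2, but one often shows only aCC, the anterior cell. Two cells at hatching and the same loss with luciferase RNAi fit that, and argue against RedStinger toxicity. The dose effect doesn't hold in every lab, though, so confirm it, and don't identify the cell by position alone.

To check, fillet a few third instars from the cross alongside bottle larvae, and stain for GFP and HRP, plus Dlg if you have it. aCC makes big boutons on muscle 1, while RP2 makes small ones across several dorsal muscles, including 2, 9 and 10. If those small terminals are intact but faint or GFP negative, the cell is alive. Turning up the gain on a live cord may reveal it today. Also cross to wild type, since one cell there rules out an extra UAS competing for Gal4. Only missing or fragmented terminals would make me pursue death.

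For counting, build a stock with two driver copies plus RedStinger, cross it to your RRa line, and check that the second cell returns. You can try 29°C, but it may not replace the second copy. Failing that, use UAS-FLP with a flip-out reporter to make early expression permanent.

If you're planning RNAi, knockdown may fade in RP2 too, so bring the driver in from both parents, use controls with matching driver dose and never score lost fluorescence alone as death.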